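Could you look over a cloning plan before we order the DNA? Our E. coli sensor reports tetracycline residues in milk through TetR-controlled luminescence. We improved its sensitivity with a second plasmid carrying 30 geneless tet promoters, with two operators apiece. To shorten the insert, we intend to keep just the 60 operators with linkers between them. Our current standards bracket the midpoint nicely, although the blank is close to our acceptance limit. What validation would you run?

What catches my eye is that you are removing the promoters while keeping all 60 operators, with little room in your blank. TetR is sequestered more effectively by bare, spaced operators, even compared with promoters that drive no gene. Expect a brighter blank, smaller fold induction and a response at lower tetracycline concentrations. Your redesign could fail acceptance despite its unchanged count.

Order a series of 10, 20, 40 and 60 operators on your present backbone. Vary the 10–30 bp linkers, exclude sigma factor binding elements and finish with a terminator.

Run these against your current plasmid and the empty vector, including blanks and several dilutions below your lowest standard. Fit a Hill curve with a baseline to each, withholding the midpoint for any nearly flat response. Plot blank, midpoint and fold induction against operator number to see which count matches today's sensor. No general exchange rate between the designs is known.

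Adopt the shortest array that meets your specification, and verify its length by digest after passaging.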